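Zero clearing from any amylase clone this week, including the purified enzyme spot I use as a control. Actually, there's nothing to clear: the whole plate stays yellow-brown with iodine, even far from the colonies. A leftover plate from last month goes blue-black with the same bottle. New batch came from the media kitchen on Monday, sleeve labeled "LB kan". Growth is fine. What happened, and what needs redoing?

The new plates almost certainly have no starch in them. Last month's plate shows that the iodine works, and the label suggests the kitchen made ordinary LB kan. Digestion by your clones would normally leave blue-black agar far from the colonies, so this week's results say nothing against either the clones or the enzyme.

1. Put iodine on an unused plate from Monday's batch. If it stays yellow-brown, the medium is the problem. Ask the kitchen what went in, and whether a starch sleeve went to someone else. In the unlikely event that it turns blue-black, your assay plates were digested throughout, and you need fewer colonies, less control enzyme and a shorter incubation.

2. Order or pour LB agar with 1% soluble starch (or your previous concentration) and your usual kanamycin, typically 50 µg/mL. Slurry the starch in cold water and heat to dissolve it before autoclaving, then add the antibiotic at about 55 °C. Test one plate with iodine before using the batch.

3. Repeat every clearing assay done on Monday's plates, including the enzyme spot and an empty vector control. Record the originals as invalid, and reinstate any clones you rejected on that evidence. Patch from unstained plates or stocks and keep a master, since iodine flooding can kill the colonies.

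Transformations, selections and minipreps don't need repeating, and the remaining plates should be fine for routine cloning.

If you need an answer sooner, overlay grown, unstained plates with about 5 mL of 0.7% agar containing 0.5% soluble starch, incubate for two to four hours at 37 °C, and then stain. Weak producers may still need the proper plates.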